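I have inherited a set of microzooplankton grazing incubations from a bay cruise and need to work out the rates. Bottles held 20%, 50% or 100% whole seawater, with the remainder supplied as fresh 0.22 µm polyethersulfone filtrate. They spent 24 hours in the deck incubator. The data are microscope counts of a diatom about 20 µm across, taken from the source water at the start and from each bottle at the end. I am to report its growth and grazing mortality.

The usual approach sets starting abundance to the source count times the whole-water fraction, D, and its flaw is that it ignores cells in the diluent. That matters for coastal prokaryotes, since about a tenth pass such filters, favouring small cells and certain taxa. My counts, though, are of a diatom about ninety times wider than the pore rating, which an intact membrane will retain. I'll use N₀ = N × D without correction, calculate ln(Nₜ/N₀)/t, and regress that on D. The intercept gives growth, and the negative of the slope gives grazing.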